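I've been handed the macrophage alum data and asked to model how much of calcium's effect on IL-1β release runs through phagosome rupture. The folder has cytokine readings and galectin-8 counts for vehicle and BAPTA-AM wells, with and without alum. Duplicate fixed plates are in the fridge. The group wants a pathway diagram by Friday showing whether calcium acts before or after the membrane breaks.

My rupture variable needs checking first. Galectin-8 recruitment can itself require leaking Ca²⁺, so chelation could erase the counts and make me wrongly place calcium upstream. That isn't established for alum, so I'll co-stain the duplicates for galectin-8 and galectin-3, which is still recruited under chelation. I'll segment galectin-3 independently and give the model its positive compartments per cell, minus the matching alum-free mean. Galectin-8 becomes a separate outcome. Since galectin-3 mostly sees extensive damage, I'll want a dextran-release assay before claiming protection or ruling out changes in small lesions.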